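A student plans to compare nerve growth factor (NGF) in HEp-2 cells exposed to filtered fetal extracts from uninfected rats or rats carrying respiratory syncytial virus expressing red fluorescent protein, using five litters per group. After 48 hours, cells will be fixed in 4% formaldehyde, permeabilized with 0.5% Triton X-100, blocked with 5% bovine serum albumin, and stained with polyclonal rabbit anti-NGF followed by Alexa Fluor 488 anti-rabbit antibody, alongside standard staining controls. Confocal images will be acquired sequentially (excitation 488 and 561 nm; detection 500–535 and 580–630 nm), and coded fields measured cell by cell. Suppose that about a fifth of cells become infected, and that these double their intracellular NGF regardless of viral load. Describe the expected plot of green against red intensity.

Infected cells differ from their neighbours in more than NGF, since they also contain reporter and viral proteins. Any green signal from these would not cancel against uninfected cells, and would tend to rise with red intensity.

Reporter leakage is the first candidate. A mature red protein emits almost nothing at 500–535 nm, and sequential acquisition keeps 561 nm excitation out of the green image. Some DsRed-type proteins also form a green-emitting species, which sequential scanning cannot remove. To mimic a doubling, however, this would have to equal the entire baseline NGF signal. That is unlikely with commonly used reporters and reasonable amplified antibody staining, and infected cells stained without primary antibody would reveal it directly.

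Nonspecific binding is the second candidate. It too would have to be both substantial and selective for infected cells. Unlike some herpesviruses, respiratory syncytial virus encodes no known Fc receptor, so there is little reason to expect this after blocking. Nonimmune rabbit IgG on infected cultures would reveal general stickiness.

Cell size also differs, because the virus fuses HEp-2 cells. A syncytium could have several times the total signal of a single cell in both channels, creating a diagonal trend. Using background-subtracted mean cytoplasmic intensity and scoring syncytia separately largely removes this effect.

The expected plot is therefore a step between two groups. About four fifths of cells in the exposed cultures should cluster at background red and baseline green, overlapping the cells given uninfected extract. The remaining fifth should spread widely along the red axis in a roughly horizontal band at about twice the baseline green, after subtracting staining background. Pooling all cells will give a positive correlation, but there should be essentially no slope within the infected group, and the overall mean green signal should be about 1.2 times the control.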